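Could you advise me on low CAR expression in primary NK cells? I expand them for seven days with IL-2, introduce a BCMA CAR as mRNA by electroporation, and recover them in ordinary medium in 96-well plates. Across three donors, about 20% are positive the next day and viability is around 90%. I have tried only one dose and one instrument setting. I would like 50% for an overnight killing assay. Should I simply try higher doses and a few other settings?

Yes, that is the right next step. The medium deserves attention when NK cells are being transduced with a BaEV lentivirus. In that setting, thickening it to about 3 centipoise with methylcellulose helps more than extra vector, possibly by prolonging contact between particles and receptors. Your mRNA enters through electrically permeabilised membranes, so there is no receptor-binding step to assist, and your recovery medium can stay as it is.

First confirm that the RNA is intact, and wash the cells thoroughly before resuspending them in electroporation buffer. Try a few of the manufacturer's suggested NK programmes with GFP mRNA, holding cell number and volume constant. With the programme that best balances expression and survival, test your present CAR dose alongside twice and four times that amount. Pulse promptly after adding RNA, and include a pulsed sample without it.

Stain at about 6, 24 and 48 hours, since expression is transient. Choose the condition that meets your target with the most living CAR-positive cells, confirm it in the other donors and schedule the killing assay near peak expression.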